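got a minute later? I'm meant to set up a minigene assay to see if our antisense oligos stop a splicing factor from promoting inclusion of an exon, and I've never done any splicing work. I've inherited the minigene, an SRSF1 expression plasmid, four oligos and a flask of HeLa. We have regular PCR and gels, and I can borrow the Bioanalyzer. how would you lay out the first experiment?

Sure. I'd first establish that SRSF1 increases inclusion, so the oligos have something to block. Seed HeLa in 12-well plates for about 70% confluence, and transfect 200 ng minigene with 0, 50, 150 or 400 ng SRSF1 plasmid, equalising DNA with empty vector. Pick the lowest dose giving a clear shift.

Then cotransfect each oligo at 25 and 100 nM using Lipofectamine 2000, with and without SRSF1, in duplicate. Include no-oligo and chemistry-matched scrambled controls. Check what you've inherited first: you want steric blockers such as fully modified MOE oligos, since gapmers degrade the RNA and morpholinos need different delivery.

Harvest RNA at 24 to 48 hours, treat with DNase, and reverse transcribe 500 ng, including a no-RT control. Run about 25 PCR cycles with primers in the flanking exons, at least one vector-specific to exclude endogenous transcript. Check on a 2% gel, then use Bioanalyzer molarities to calculate included over included plus skipped. A third band is often a heteroduplex, which fewer cycles should reduce.

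A promising oligo shrinks the SRSF1 shift across three independent transfections, though it may also lower baseline inclusion because HeLa has its own SRSF1. If inclusion starts near 100%, test the oligos directly and use SRSF1 knockdown to check dependence.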